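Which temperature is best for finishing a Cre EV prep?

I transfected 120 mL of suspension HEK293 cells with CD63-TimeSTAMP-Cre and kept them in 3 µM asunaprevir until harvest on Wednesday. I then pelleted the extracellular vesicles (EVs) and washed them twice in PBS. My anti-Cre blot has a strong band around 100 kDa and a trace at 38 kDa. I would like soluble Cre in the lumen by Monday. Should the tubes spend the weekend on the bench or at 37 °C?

That pattern arises when asunaprevir holds the NS3 protease inactive while CD63 carries the whole fusion into EVs. Your upper band is anchored Cre, and the trace is free Cre. Expect the same picture on Monday at either temperature, because cleavage effectively stands still in isolated EVs. Trapped inhibitor is an unproven explanation, and even EVs that never met the drug fail to cleave further.

Spend the time on a fresh transfection with no asunaprevir at any stage, and collect after roughly 48 hours. The linker seems sluggish enough that some Cre gets packaged before losing its anchor. Use or freeze the purified EVs straight away.

Wednesday's batch makes a good uncleaved reference. Run both at matched particle counts, with lysates and an unanchored Cre control, and pick the condition with the strongest 38 kDa signal in EVs. This advice rests on limited blot evidence, so check an aliquot before and after 24 hours at 37 °C.

For a higher yield of free Cre, try replacing TimeSTAMP with the Synechocystis DnaB mini-intein (C1A, S155D).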